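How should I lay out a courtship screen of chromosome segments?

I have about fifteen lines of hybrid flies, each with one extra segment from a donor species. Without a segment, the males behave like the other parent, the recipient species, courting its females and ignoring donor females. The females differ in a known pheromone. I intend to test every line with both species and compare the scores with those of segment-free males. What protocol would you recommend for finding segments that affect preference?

The most useful change is to replace donor females with an intermediate target, usually F1 hybrids. Rejection probably depends on redundant cues, so a segment can matter and still leave donor courtship at zero. Those cues should be weaker in F1 females, letting a partial shift appear.

1. Pilot donor, F1 and recipient females with segment-free males and a few lines. You want a target that is clearly disfavored yet sometimes courted, and it must carry the donor cue. If donor females get appreciable courtship after all, simply use them.

2. Verify that males with the entire donor chromosome prefer F1 to recipient females. This shows that the substitute still measures the species difference.

3. Allocate each line's males equally to F1 and recipient females, reserving donor females for a small check at most. With fifteen lines, about 80 males per target per line gives roughly 80% power for a gap of 25 to 30 percentage points.

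4. Watch each pair for 30 minutes, and count the male as courting if he does so in at least three of them.

5. Compute D = fraction courting F1 females − fraction courting recipient females for every line. Run Fisher's exact test on each line's counts, apply Holm correction, and look for positive D. Use the other lines as your reference. Carriers may court less than half as often as segment-free males, perhaps because of markers or the extra DNA, so your planned comparison could make ordinary lines look shifted.

6. Retest hits with recipient females perfumed with the donor pheromone or with solvent alone. More courtship of the pheromone-treated females supports a changed response to that cue.

This approach has a thin track record, so repeat any hit and try overlapping segments, bearing in mind that smaller ones may lose the effect. A negative line does not rule out its region, because added segments cannot reveal recessive donor alleles.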